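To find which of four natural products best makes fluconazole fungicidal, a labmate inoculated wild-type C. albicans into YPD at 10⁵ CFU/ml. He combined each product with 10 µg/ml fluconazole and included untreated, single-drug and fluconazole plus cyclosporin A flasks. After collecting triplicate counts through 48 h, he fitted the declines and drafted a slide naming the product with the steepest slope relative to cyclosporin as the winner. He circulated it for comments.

Ranking slopes against cyclosporin is a familiar approach, but it rewards speed even when survivors later multiply. The cyclosporin combination itself can look excellent after one day and be growing after three. A product that only equals it early might keep counts down throughout.

He should rerun the flasks with daily sampling to 72 h, discarding none for looking clear. Fluconazole with 15 µg/ml brefeldin A would be a useful comparator for durable killing. Each washed sample needs drug-free plates covering 100 µl undiluted and a generous dilution range.

The slide should then order the products by log₁₀(CFU at 0 h ÷ CFU at 72 h), marking three logs as fungicidal and showing anything under 10 CFU/ml as tied. Separate columns should give 24 h killing and rebound, log₁₀(CFU at 72 h ÷ lowest CFU), with replicate variation.

Recovery in the cyclosporin flasks would not invalidate the run. How widely such recovery occurs is uncertain, so his own curves must settle it, with further sampling if they are still crossing.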